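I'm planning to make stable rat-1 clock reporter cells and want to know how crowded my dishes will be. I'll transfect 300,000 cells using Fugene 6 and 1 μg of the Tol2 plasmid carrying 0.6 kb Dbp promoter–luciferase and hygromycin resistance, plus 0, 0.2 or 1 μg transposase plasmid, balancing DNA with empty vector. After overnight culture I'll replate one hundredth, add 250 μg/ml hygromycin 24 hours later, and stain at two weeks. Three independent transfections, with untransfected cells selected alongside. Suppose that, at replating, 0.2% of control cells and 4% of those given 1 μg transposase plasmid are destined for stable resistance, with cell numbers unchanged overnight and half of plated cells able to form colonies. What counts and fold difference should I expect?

I'll start with the cells reaching each dish. One hundredth of 300,000 is 3,000, and half can form colonies, leaving 1,500. Taking 0.2% and 4% of those gives 3 and 60.

Now I imagine that the counts mislead me even though every untransfected cell dies. That control cannot show whether one resistant founder produces one colony. Division during the 24 hours before selection doesn't multiply the count, because the daughters stay together. Merging would lose colonies, but 60 colonies roughly 3 mm across cover only about 8% of a 10 cm dish, so I'd expect a modest loss at most. Transient resistance could add a few small, failing patches, but unintegrated plasmid should be largely diluted out over two weeks of growth.

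The control also can't tell me whether the transposase benefit is peculiar to this reporter. Cargo size and expression of the resistance gene can affect recovery, which would matter if I were quoting an efficiency for Tol2 in general. Here, though, both arms receive the same reporter, and the assumed resistance frequencies already include its effects. To alter the prediction, it would have to change colony formation differently between arms, and I see no reason for a short Dbp promoter driving luciferase to do that.

I expect about 3 colonies per dish without transposase and about 60 with 1 μg, a roughly 20-fold difference. The dishes will be sparse, with mostly separate colonies in a 10 cm format. Counting variation alone could give about 0 to 7 control colonies and 45 to 75 with transposase, so I would calculate the ratio from totals across the three transfections, expecting about 9 versus 180. The 0.2 μg dose will probably fall between them, although the figures given don't fix its count.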